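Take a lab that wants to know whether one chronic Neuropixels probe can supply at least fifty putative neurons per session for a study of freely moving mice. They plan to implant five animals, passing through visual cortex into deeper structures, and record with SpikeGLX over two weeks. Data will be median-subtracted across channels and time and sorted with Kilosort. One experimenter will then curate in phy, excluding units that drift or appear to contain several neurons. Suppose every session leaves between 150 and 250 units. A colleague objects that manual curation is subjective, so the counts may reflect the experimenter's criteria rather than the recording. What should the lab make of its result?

Manual curation does involve judgement, and another experimenter would probably return different counts. The question is whether that difference could cross the threshold of fifty. Even in the poorest session, more than two thirds of the 150 accepted units would have to be rejected, and in the best, more than four fifths. Curators mainly disagree over marginal clusters, plausibly shifting totals by a few tens of percent as a rough estimate. Halving the lowest count still leaves 75, and if the curator was too strict, the true yield is higher.

A related concern is that Kilosort can split one neuron into several clusters. However, each neuron would need to be counted about three times on average to erase the margin. That is implausible after inspection in phy and exclusion of drifting units, particularly along a probe spanning several structures.

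The lab should conclude that one probe supplies comfortably more than fifty putative neurons per session in these five animals over two weeks. The objection affects the exact count but leaves that conclusion intact. Reporting the curation criteria alongside refractory-period violations and amplitudes will make the figures interpretable, and the study can proceed.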